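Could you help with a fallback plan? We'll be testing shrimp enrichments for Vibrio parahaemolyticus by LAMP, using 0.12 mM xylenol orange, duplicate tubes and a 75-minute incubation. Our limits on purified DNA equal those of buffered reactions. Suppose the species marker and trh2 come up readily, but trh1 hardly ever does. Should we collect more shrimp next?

First consider that your tubes must both amplify and acidify. Demanding a second response hides cases that give only the first, much as screening T cells for multiplication overlooks some that kill tumours without dividing. Here trh1 could look rare however many shrimp you bought.

A single primer set can make product in shrimp extract without turning yellow, despite good results on purified DNA. Retest your species-positive, trh1-negative extracts by qPCR. Then validate each target in shrimp spiked with 1 to 10,000 CFU per portion before enrichment, comparing colour, gel and qPCR. If colour lags, try 90 minutes and titrate the dye over 0.03–0.12 mM on weak positives, rechecking negative controls. Neither change is assured, so keep confirming negatives until colour matches qPCR.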